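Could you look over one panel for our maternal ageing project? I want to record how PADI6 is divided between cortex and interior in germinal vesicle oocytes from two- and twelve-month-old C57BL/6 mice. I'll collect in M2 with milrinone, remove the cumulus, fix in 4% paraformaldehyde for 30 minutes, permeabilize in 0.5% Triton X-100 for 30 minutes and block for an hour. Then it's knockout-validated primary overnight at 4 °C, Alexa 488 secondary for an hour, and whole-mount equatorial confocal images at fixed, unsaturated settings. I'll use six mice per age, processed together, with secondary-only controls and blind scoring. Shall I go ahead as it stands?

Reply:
Your readout is a ratio within each oocyte, so the issue is whether anything besides PADI6 position could shift it with age. Older oocytes may be more autofluorescent, which would inflate the interior, but secondary-only controls at both ages will reveal that. Unequal meiotic resumption could rearrange the cytoplasm, but milrinone holds both groups in arrest. Signal also fades with optical depth, although equatorial planes through similarly sized cells should suffer similar losses.

Antibody access is harder to dismiss. PADI6 is extremely abundant and built into the lattices that fill an oocyte some 75 μm across. Antibody entering from outside meets a dense field of binding sites and can be captured in the outer few micrometres, leaving the centre understained even overnight. Triton opens membranes without removing that sink, so evenly distributed protein can appear as a bright cortical ring. Knockout validation establishes what the antibody binds, and neither that nor omitting the primary shows whether it reached the middle.

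Processing the groups together would not necessarily cancel this. If older oocytes contain less PADI6 or looser lattices, antibody could travel further into them. You would then record an apparent move from cortex to interior, reproducible across mice and under blind scoring, when only abundance or accessibility had changed. I think this is a substantial risk, though a real cortical pool remains possible.

Before using the aged animals, I would fix a few young oocytes as planned, stain half whole, and embed and section the rest, staining the cut faces so that cortex and centre meet antibody equally. Compare radial profiles through the equator. If the ring flattens in sections, run the age comparison on sections. If the profiles agree, keep your whole-mount protocol and section a few of the old oocytes to confirm that agreement holds there too.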